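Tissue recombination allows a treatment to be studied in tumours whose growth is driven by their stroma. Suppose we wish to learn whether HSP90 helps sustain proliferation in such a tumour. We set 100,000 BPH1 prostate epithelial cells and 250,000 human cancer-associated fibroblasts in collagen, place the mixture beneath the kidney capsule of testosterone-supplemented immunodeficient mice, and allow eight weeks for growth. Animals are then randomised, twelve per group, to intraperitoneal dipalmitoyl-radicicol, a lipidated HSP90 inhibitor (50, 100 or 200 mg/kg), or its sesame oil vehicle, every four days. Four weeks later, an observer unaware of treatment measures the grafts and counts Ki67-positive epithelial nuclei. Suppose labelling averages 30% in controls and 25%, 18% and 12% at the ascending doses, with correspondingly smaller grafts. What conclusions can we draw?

Let's start with what changed. Labelling falls stepwise from 30% to 12%, a 60% relative reduction, in established grafts. Because Ki67 is scored as a fraction of epithelial nuclei, stromal shrinkage alone cannot explain it, and the smaller grafts point the same way.

Could the compound be acting through something other than HSP90? Radicicol has reactive groups, and a dose response alone cannot identify a target. However, another target would have to account for most of the effect to overturn our reading. Radicicol released from the ester binds HSP90 much more tightly than its other known targets, and losing HSP90's growth-signalling clients readily explains reduced proliferation. Off-target action is therefore the less likely explanation, although HSP70 induction with client loss, or an unrelated inhibitor, would strengthen the attribution.

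We should also ask which cells respond. Systemic dosing reaches epithelium, fibroblasts and host vessels, so the tumour's dependence on stroma does not tell us where the drug acts.

We can conclude that treatment dose-dependently reduces epithelial proliferation and graft size, supporting a role for HSP90 in sustaining proliferation in these tumours. We cannot assign that role specifically to the fibroblasts, or infer that the tumours regressed.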